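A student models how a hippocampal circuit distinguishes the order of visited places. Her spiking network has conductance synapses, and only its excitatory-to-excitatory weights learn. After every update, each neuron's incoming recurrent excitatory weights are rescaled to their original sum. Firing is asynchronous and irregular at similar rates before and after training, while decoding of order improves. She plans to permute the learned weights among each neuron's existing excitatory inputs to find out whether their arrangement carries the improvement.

Begin with what learning can change. Any weight equals the mean for its connection type plus a deviation, so better decoding could come from new means or from new deviations. The means set the effective balance:

g = (G_I × τ_I × |V_rest − V_I|) / (G_E × τ_E × |V_rest − V_E|),

where G denotes mean peak conductance, τ denotes decay time, and V_I and V_E are reversal potentials.

When plasticity strengthens inhibition and fits it to each cell, the change in g may explain the gain, while shuffling causes damage by leaving some cells under-inhibited. That case calls for an untrained random network with inhibition multiplied by g_trained/g_initial.

Here, however, each cell's excitatory sum is conserved, so G_E is constant. Inhibitory weights, decay times, and voltage parameters are fixed too. It follows that g_trained/g_initial = 1, and a balance-matched network would just be another initial network. She already has that baseline. Her permutation also preserves every cell's total excitatory and inhibitory weight, and there is no fitted inhibition to misplace.

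She can therefore proceed as planned.

1. She freezes the initial and trained networks and makes several permuted copies of the trained one.
2. She presents identical place sequences to all of them, making the routine check of rates, interval variability, correlations, and leading principal components.
3. She fits a new readout for each network and scores held-out trials.
4. She compares the loss, trained minus shuffled accuracy, with the gain, trained minus initial accuracy, and obtains intervals across seeds.

If permutation returns accuracy to about its initial level while the firing regime holds, the result supports a benefit from the learned arrangement. If accuracy survives, the changed spread of weights is enough for this task. An additional balance-matched control would add little to either conclusion.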